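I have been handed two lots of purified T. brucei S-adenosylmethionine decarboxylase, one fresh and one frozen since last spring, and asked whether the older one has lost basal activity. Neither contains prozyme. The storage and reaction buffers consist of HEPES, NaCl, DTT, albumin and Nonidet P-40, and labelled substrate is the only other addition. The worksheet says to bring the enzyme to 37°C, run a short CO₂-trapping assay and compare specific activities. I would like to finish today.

The main thing is to run both lots side by side as the worksheet says, warming them only long enough to reach temperature. I did pause over this enzyme, because its stimulation by putrescine seems to build slowly even at millimolar concentrations. If I were measuring that response, I would give the tubes with and without putrescine about two hours at 37°C before adding substrate, or risk getting too small an effect. But there is no putrescine anywhere in these reactions. I have no activation to wait for, and the long incubation reportedly leaves the basal rate where it was anyway.

First I will thaw and mix the stocks gently and check their decarboxylase concentrations against standards on a gel. A total protein reading would include the albumin, and a concentration error would look just like a change in activity.

Next I will dispense triplicates of each lot at 30 µM, since the enzyme is sluggish on its own. I will add enzyme-free blanks and give all the vials the same few minutes in the bath.

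Then I will start them with the same concentration of warm labelled substrate, sealing each immediately with its trap in place. I will quench separate sets with acid at ten and twenty minutes, let the CO₂ collect, and count it. If the net counts double between those times, I am in the linear range. If they fall short, I will shorten the reactions.

Finally I will convert the blank-subtracted counts to product per minute per milligram of enzyme and divide the old lot's value by the fresh lot's. I will report that ratio with its uncertainty, noting that the lots could also have differed when they were made. This should fit into the afternoon.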